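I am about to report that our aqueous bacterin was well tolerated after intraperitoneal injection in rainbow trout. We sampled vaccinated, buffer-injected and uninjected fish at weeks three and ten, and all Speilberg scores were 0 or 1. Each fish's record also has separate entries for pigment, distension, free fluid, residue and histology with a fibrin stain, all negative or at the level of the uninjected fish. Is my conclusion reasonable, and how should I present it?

Scores of 0 or 1 arise when the examiner opens a fish and finds either no adhesions or very slight ones. Trout can receive those grades while carrying pigmented fat, fluid or microscopic fibrin, so trouble comes when that score is the only evidence of tolerance. Your records cover each of those findings independently, early and late, against concurrent controls. Your reading is therefore reasonable, and you can write it up.

Show the distribution of Speilberg grades for the three groups at each sampling. Run a Kruskal–Wallis test within each week, followed by Dunn's comparisons where warranted. Put the other observations in an accompanying table as the number affected over the number examined, including the zeros, so readers can see what was checked. Mention whether the examiner knew the treatments.

A suitable sentence would be: "The bacterin was well tolerated at three and ten weeks, with minimal adhesions and no other lesions detected above background." Give the water temperature and group sizes too, since a modest sample cannot exclude uncommon reactions.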